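A detector reports all the light in its band, whichever substance is responsible. I have been reading about how this affects bacterial spores, whose dipicolinic acid is estimated by boiling them and measuring the liquid's ultraviolet absorbance against buffer. Unidentified material absorbs there too, so a mutant with almost none can look normal. Unboiled controls and a more selective terbium assay expose the defect. A buffer blank cannot, because the interference arrives with the sample.

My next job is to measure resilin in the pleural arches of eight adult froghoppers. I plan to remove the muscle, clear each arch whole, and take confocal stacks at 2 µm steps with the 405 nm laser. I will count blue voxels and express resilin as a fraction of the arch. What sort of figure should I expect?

I would be crediting one substance with a whole channel, and any neighbour active in that channel would swell its total. Resilin is my dipicolinic acid, and the extra material is chitinous cuticle, which also fluoresces blue at 405 nm. I should expect too high a fraction, by an unknown margin, and might describe stiff skeleton as rubbery.

I have no equivalent of an unboiled aliquot, but I can borrow the idea of a more selective signal. Confocal autofluorescence cannot adequately separate these two materials, so I will stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. I will image resilin with 488 nm excitation, collecting 520–580 nm, and keep 405 nm, collecting 410–465 nm, for cuticle. Since the dye is not chemically specific, I will check it against wide-field ultraviolet photographs taken before staining.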